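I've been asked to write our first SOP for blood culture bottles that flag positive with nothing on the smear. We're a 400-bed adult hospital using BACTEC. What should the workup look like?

Build the SOP around treating every flag as real until culture says otherwise: restain, subculture and return the bottle promptly.

Work in a biosafety cabinet. Repeat the Gram on a fresh, fully dried, methanol-fixed smear, confirm that blood background is visible, and get a second reader. Add acridine orange if you have fluorescence, or use Wayson stain or a carbol fuchsin counterstain for faint Gram-negative rods. Review the growth curve, fill volume and white count, since overfilling and marked leukocytosis cause false flags.

Subculture a few drops to blood and chocolate agar at 35 to 37°C in 5% CO2, and to anaerobic blood agar. Read aerobic plates daily and anaerobic plates from 48 hours, holding both for five days. Reload the bottle immediately, within your model's reentry window, to finish its five-day protocol. Repeat the smear and subculture if it flags again. If it can't be reloaded, incubate it offline and subculture at the end.

State that two negative smears don't exclude candidemia. Most such bottles grow nothing, but yeasts, especially Candida albicans, can escape both Gram and Wayson and may be the largest group among those that do grow. Have staff watch for yeasts on every subculture and stain small white colonies before assuming they are staphylococci.

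For a convincing curve or suggestive history, add microaerobic culture at 37°C for Campylobacter and Helicobacter, plus fungal media or an acid-fast stain and mycobacterial culture as indicated. Chocolate-colored broth suggests autolyzed pneumococcus, so subculture it urgently. Refer persistently unexplained bottles for 16S and fungal sequencing.

Include a stop rule for Brucella and Francisella. Relevant exposure or slow-growing, tiny Gram-negative coccobacilli should mean sealed plates, no MALDI-TOF or automated identification, and a call to your public health laboratory.

Agree on reporting with your clinical lead. I'd leave the status as "no growth to date", phone as soon as organisms are seen or grown, and escalate repeat flags or convincing curves the same day. Record a false positive only once bottle and plates finish negative.

Finally, put a one-page checklist at the bench and track false flags monthly by ward and instrument drawer, because clusters often reveal overfilling or temperature problems. Log each stain's result against the final identification too, and review yearly which groups you miss, since your mix may differ.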